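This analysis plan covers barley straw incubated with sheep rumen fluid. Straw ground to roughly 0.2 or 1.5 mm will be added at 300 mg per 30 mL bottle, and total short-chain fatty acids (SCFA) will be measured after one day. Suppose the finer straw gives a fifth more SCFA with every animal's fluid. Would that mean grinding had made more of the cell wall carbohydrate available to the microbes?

Most people would run a paired test and credit the difference to accessible carbohydrate. That test establishes which grind yields more, but cannot say why. In human stool communities cultured for 24 hours in minimal medium with 5% glucose, glass beads modestly increase SCFA despite supplying no food, and finer beads increase it more. Results vary between labs, and for rumen fluid this is a risk to check.

We will therefore add washed, autoclaved beads matching both grinds, each at 300 mg and 7.5 g per bottle, plus bead-free bottles. All these controls will use the same animals' fluid and equal glucose, first at 5% in minimal medium, then in our buffer at a dose yielding about as much SCFA as straw. We will compare SCFA and pH within animals after 24 anaerobic hours.

A rise only at 7.5 g leaves the matter open, because glass can offer much less surface than straw. If fine beads outperform coarse ones at matched mass, we will report that access may be only part of the explanation, without subtracting the bead effect.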